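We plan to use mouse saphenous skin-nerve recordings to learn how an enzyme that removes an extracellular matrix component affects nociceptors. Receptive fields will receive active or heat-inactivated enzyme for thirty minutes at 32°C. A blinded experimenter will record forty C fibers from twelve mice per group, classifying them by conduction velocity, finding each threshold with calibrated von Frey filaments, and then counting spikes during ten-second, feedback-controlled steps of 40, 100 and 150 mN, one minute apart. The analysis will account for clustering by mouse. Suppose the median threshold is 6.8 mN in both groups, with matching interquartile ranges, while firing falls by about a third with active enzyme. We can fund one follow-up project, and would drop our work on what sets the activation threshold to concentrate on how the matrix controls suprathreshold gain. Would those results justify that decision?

The fall in firing would be persuasive. Blinding, the heat-inactivated control and your allowance for clustering cover the main sources of bias, and feedback control keeps the applied force equal even if the enzyme softens the skin. Both groups also get the same intervals for recovery. But dropping a project depends on the threshold being unchanged, and you measure that much more crudely.

Von Frey filaments come in discrete steps, with neighbours in this range often differing by half or more. If the filament below 6.8 mN is about 4 mN, fibers with true thresholds of 4.3 and 6.5 mN both score 6.8. The quartiles fall on the same few steps, so their exact agreement is much less remarkable than it looks. It argues against a large shift, but with twelve mice per group a moderate one could remain hidden.

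Could so small a shift accompany the loss of a third of the spikes? Simply subtracting two or three millinewtons from each stimulus would hardly matter at 100 or 150 mN. However, a matrix component might transmit force to the ending. If its removal let only about 70 percent of the force through, firing would fall by roughly a third on an approximately linear response curve, and thresholds would rise about 1.4-fold. A fiber would move from 4.5 to 6.4 mN and still answer to the same filament. Others would cross a step, but not necessarily enough to separate your sample summaries.

In that case, threshold and gain would be two expressions of one mechanism, and you would be abandoning half of it because of the spacing of your filaments. A selective effect on gain is quite possible too, and these results would not let me choose confidently.

I would not drop the threshold work on this evidence. Add a slow force ramp before the steps, using your feedback-controlled stimulator, and record the force at the first spike. Concentrate on gain only if the confidence interval for that threshold excludes a rise of about 1.4-fold.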